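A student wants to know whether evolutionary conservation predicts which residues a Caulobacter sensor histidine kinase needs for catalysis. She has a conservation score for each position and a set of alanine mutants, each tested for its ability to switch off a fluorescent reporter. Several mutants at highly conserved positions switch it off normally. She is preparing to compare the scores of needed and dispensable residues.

Her grouping depends on how activity becomes fluorescence. In a simple model, let a be relative kinase activity, k the wild-type phosphorylation rate constant, and d the dephosphorylation rate constant. The phosphorylated fraction of regulator, p, settles where ak(1 − p) = dp, so

p = ak/(ak + d).

Suppose repression is effectively complete once p reaches T. A mutant then looks normal whenever

a ≥ dT/[k(1 − T)].

Normal output therefore gives only a lower bound on a, possibly far below one. Important residues can land in her dispensable group and distort the comparison. Replicates remeasure the same bound, and Western blots measure only abundance.

To obtain a, she should incubate purified variants with [γ-32P]ATP, including wild type and a control lacking the phosphoaccepting histidine. Early on, background-subtracted gel-band label per protein rises linearly with time, giving

a = mutant slope / wild-type slope.

After at least three runs, she should group residues using a cutoff outside wild-type variation, with one half as an arbitrary start. Unassayed normal-looking mutants, and those whose confidence intervals span the cutoff, belong in neither group.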